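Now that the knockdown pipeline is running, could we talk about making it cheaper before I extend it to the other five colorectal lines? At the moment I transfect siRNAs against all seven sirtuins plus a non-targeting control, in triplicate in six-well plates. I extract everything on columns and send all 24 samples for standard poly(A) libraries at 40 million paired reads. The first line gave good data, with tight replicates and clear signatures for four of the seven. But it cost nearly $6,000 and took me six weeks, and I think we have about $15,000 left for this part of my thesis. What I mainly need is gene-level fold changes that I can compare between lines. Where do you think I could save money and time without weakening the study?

I'd switch to 3′ tag sequencing, such as QuantSeq or BRB-seq, at 5 to 10 million single-end reads per sample. You lose splicing information but keep gene-level fold changes, and 120 samples should cost roughly $5,000 to $10,000, depending on quotes.

- Transfect in 24-well plates and extract with 96-well columns or beads, including DNase.
- Run two or three lines in parallel, each with its own controls.
- Check knockdown by qPCR before submitting, then sequence everything together.
- Keep triplicates and every expressed sirtuin, since the three quiet ones may matter in other lines.
- Check each line's public RNA-seq first, as cancer lines can lack even widespread enzymes. If a sirtuin is below about 1 TPM and undetectable in your stock by qPCR and western, skip it there and save three libraries.

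Include leftover RNA from your first line (another $1,000 to $2,000) so that library chemistry doesn't confound comparisons. If your core only offers standard libraries, ask about 15 to 20 million single-end reads, though library costs may still exceed your budget.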